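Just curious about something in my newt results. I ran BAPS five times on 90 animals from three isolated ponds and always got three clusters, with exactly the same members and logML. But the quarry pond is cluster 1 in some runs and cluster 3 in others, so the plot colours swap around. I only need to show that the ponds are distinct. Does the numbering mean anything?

No, the numbers are arbitrary labels that depend on how each random search happened to proceed. Identical members and logML mean that BAPS found exactly the same solution all five times, so nothing is wrong.

Use any one run for the figure, order the newts by pond, and give each cluster a fixed name and colour. Report the maximum K you allowed and that all five runs agreed. Provided that maximum was above three and the clusters match the ponds, you have what you need. If it was exactly three, do a quick rerun at ten to show that BAPS chose three freely.

If you also want to say how distinct the ponds are, add pairwise FST values with confidence intervals.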